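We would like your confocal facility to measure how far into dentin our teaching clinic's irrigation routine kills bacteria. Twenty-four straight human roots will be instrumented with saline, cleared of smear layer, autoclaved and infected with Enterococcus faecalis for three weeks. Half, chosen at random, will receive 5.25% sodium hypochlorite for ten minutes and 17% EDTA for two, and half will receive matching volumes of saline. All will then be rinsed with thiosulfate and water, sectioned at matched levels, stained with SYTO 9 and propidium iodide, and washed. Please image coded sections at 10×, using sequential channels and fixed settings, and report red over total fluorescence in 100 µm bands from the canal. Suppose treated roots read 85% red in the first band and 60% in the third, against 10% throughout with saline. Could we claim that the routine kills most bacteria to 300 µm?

Your randomization, coded sections and matched levels should keep differences between roots from favouring either group. Sequential channels limit bleed-through, and thiosulfate should stop leftover hypochlorite from attacking the dyes. The 10% reading with saline also argues against sectioning having killed many cells.

My difficulty is that at 10× we will not resolve individual bacteria in tubules. Each band will sum light from cells and from the much larger volume of dentin around them. Dentin fluoresces by itself, particularly in the green channel, and it can retain dye after washing. That would matter less if the background were equal in both groups, but only one receives hypochlorite, which oxidizes the organic matrix, and EDTA, which removes mineral and exposes new surfaces. The treatment could therefore dim the green background or change how much of each dye the tissue holds. Thiosulfate would reverse neither change.

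Could that produce numbers as large as yours? A band with 10 units of red and 90 of green reads 10% red. If much of that green came from dentin and it fell to 20, while extra dye binding raised red to 30, the band would read 60% without another bacterium dying. Those figures are only illustrative, but such an effect would fade with distance from the canal, just as killing would. Your gradient could be showing how far the irrigants alter dentin, and the saline roots cannot separate the two explanations. I do expect real killing near the canal. I am much less sure about the third band, where even a modest background shift could turn a minority into your 60%.

I would not make the 300 µm claim from these readings alone. Please add uninfected roots, taken through both irrigation routines and identical staining, so that we can measure the background in each channel at each depth. Let us also image the infected sections at high magnification and count red and green cells. If red cells predominate at 200 to 300 µm, you can report membrane damage consistent with killing that far in.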